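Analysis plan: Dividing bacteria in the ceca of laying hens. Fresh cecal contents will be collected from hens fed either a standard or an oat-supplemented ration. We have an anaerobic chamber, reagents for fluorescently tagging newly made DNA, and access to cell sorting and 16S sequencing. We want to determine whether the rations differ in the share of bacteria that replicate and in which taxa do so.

These data arise when cells incorporate the thymidine analogue EdU during incubation, so a signal requires a medium that supports DNA synthesis. The sample's own liquid seems the natural choice, but tenfold-diluted mouse fecal supernatant gives essentially no labeling. Mixing it 1:1 with broth gives labeling comparable to pure broth. That guidance comes from healthy mice in one laboratory, so we will check it for hens.

1. Working anaerobically until fixation, we will disperse contents 1:10 in PBS reduced with 1 mg/mL L-cysteine.
2. We will remove debris at 700 × g for one minute, then pellet cells at 6,000 × g for three minutes, keeping the supernatant.
3. For each ration, we will pilot supernatant with 0, 25, 50, 75 and 100% autoclaved, reduced BHI containing hemin. We will adopt the lowest proportion that labels about as well as pure broth in both groups, expecting 50% to be a reasonable candidate.
4. Cells will be washed, resuspended in reduced PBS, diluted 1:10 into medium and incubated with 20 µM EdU for three hours at 37°C. Every run will include no-EdU and pure-broth controls. Labeling only in broth will point to the medium.
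5. We will fix in 40% ethanol, click with 5 µM far-red azide, wash and counterstain with SYBR Green.
6. Each hen's labeled fraction will be positives divided by DNA-stained cells, minus the clicked no-EdU fraction. We will compare these values between rations.
7. Sorting time will equal target count ÷ (labeled fraction × event rate × recovery).
8. We will sequence starting material, whole incubated material, positives and sheath fluid, judging enrichment against incubated material because processing shifts composition.

Conclusions will concern replication potential in the chosen medium, which favors abundant, fast-growing taxa. Some bacteria grow without labeling, so we will confirm that a taxon can label before interpreting its absence.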